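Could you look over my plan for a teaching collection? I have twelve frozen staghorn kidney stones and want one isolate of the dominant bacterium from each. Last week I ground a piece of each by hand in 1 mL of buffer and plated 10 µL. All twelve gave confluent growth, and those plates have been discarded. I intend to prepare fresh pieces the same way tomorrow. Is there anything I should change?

Keep grinding by hand. The crushing method matters when a stone yields only a few colonies, because organisms left in coarse fragments can then make the difference between growth and a blank plate. Brief bead beating is preferable in that situation. Your stones all gave confluent growth, so they are far above the detection limit of 100 CFU/mL, and somewhat poorer release will not cost you the dominant organism. Grind as before, plate tenfold dilutions to separate the colonies, and then purify and identify the most abundant type.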